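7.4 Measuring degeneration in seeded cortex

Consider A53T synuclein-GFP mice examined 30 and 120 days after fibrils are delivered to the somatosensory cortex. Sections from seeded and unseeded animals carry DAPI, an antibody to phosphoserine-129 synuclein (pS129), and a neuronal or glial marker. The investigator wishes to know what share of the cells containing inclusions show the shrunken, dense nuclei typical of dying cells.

The order of scoring matters. First identify inclusions by their intense, compact or flame-shaped GFP, with size and brightness limits taken from unseeded tissue. Next record nuclear state, pS129 and host type. Finally, divide pyknotic hosts by all hosts in each animal. Making pS129 an entry requirement misses deaths, because its occasional absence often coincides with pyknosis. This tendency is poorly quantified, so tabulate both staining classes.

Always report astrocytes and neurons separately. Astrocytes tolerate inclusions for months and may contain most of them by day 120, concealing the rapid disappearance of neurons.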